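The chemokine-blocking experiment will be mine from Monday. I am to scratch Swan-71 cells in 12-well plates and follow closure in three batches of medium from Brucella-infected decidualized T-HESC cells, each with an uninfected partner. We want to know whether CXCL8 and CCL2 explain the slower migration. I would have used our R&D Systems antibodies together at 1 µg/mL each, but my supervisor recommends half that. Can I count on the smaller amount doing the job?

Yes, I can. These are the very cells, medium and antibodies for which the pair at 0.5 µg/mL each is known to restore closure. With my original dose I would get no rescue, my controls would slow down too, and I might write off both chemokines.

The reason is less settled than the result. Most likely the cells need some chemokine and suffer only from the surplus, although something harmful in the antibody preparation has not been excluded. My choice of dose is the same either way.

I will preincubate every batch and its uninfected partner with the pair for 1 hour, then leave the mixture on for 18 hours. Each medium also gets antibody-free wells and isotype at 1 µg/mL total. To separate the contributions, I will add single antibodies at 0.5 and 1 µg/mL in both media, knowing that the lower can fail alone and the higher slows controls.

I am going with 0.5 µg/mL each, and I will score every batch against its uninfected partner without antibody.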